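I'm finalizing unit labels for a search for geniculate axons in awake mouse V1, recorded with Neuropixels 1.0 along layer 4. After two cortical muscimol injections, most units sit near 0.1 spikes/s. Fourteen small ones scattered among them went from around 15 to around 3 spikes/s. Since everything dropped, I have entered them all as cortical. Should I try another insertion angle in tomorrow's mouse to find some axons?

Those fourteen units are still firing about thirty times faster than the cells around them. They may be your axons, since cortical muscimol can take away roughly 80% of geniculate axon firing. Your after/before ratio of 3/15 = 0.2 fits, whereas local neurons tend toward 0.02. Keep the angle for now.

No ratio proves identity, so confirm that their waveforms stayed stable and their immediate neighbors were silenced. Restore any clusters rejected merely as small, wide, multipeaked or multiunit. Then make offset-corrected, all-channel averages of up to 50,000 raw spikes each, and inspect several milliseconds clipped at about 5 µV. Relabel a still-active unit as a putative axon if its sharp spike precedes a second peak extending past 1 ms and over more than 10 channels. Otherwise, mark it unresolved.

This pattern has not appeared consistently in every lab, so check it tomorrow. After muscimol, deliver tetrodotoxin (100 nL, 100 µM) to the geniculate. Real geniculate axons should go essentially to zero.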